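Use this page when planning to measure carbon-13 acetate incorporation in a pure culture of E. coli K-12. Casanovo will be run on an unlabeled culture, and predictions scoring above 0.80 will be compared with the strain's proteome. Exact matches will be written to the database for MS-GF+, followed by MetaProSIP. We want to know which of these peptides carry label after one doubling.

Keep the 0.80 cutoff for this workflow. Loose cutoffs cause trouble when non-reference predictions reach the search, as in labeled E. coli mock communities, where same-mass variants take spectra from reference peptides. That calls for filtering above 0.99. Here, every target entry must exactly match the strain's proteome, so those variants never get in.

1. Sequence the unlabeled culture with Casanovo, because heavy carbon-13 labeling defeats de novo sequencing.
2. Retain predictions above 0.80. A modest score is acceptable because the proteome provides independent support for each sequence that is kept.
3. Write the exact matches to the database and remove duplicates. Doing the matching at this stage is what keeps non-reference sequences from competing.
4. Search with MS-GF+ and decoys at a 1% spectrum-level false discovery rate, to control ordinary chance matches.
5. Use MetaProSIP to estimate incorporation for the accepted peptides.

Raising the cutoff to 0.99 would only remove sequences that the strain encodes, so run the search with the full set of exact matches.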